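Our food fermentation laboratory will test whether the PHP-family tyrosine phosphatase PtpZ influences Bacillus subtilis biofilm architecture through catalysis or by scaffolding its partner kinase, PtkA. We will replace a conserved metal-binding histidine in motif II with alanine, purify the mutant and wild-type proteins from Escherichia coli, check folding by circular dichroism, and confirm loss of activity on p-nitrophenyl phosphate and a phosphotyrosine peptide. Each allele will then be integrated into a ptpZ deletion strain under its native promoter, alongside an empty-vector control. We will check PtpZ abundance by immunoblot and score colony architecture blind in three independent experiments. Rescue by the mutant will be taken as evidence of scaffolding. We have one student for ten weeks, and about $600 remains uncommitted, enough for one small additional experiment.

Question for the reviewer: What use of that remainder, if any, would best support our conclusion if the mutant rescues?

Rescue would point to scaffolding only if the mutant does too little catalysis to matter inside the cell, and colonies give a weak enzyme days to work. Suppose a cell holds a thousand PtpZ molecules, each normally turning over once a second. A mutant retaining a thousandth of that activity could still remove a few thousand phosphates an hour, which may be comparable to the whole pool of tyrosine-phosphorylated protein. Yet it could look dead in a short assay set up for the wild type.

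The choice of residue adds to this risk. The histidine is one of several metal ligands, so its loss may weaken binding without abolishing the chemistry. Protein purified from E. coli may be poorly loaded with metal, whereas the usual biofilm medium, MSgg, supplies about 50 micromolar manganese. The mutant could therefore be more active in the colony than in the tube.

Other concerns are adequately covered. Circular dichroism and the abundance blot address misfolding and instability, which would in any case tend to prevent rescue. The native promoter and the same blot guard against compensation by overproduction, while the empty vector and blind scoring make a spurious rescue unlikely.

A PtkA binding assay is tempting, but a phosphatase is expected to bind a kinase that it dephosphorylates, so a positive result would fit both explanations. Repeating the enzyme assays with more protein and manganese would tighten the limit on residual activity without revealing how much the cell needs. Phosphorylation in the colony is more informative, because it reflects the actual balance between kinase and phosphatase.

I am fairly confident that the best use of the money is an anti-phosphotyrosine immunoblot of the wild-type, mutant and empty-vector strains, harvested under the scoring conditions. The antibody should cost roughly $400, and the work should take about two weeks. Lyse the colonies rapidly under denaturing conditions, and interpret only bands that clearly differ between the wild-type and empty-vector strains. If the mutant restores architecture while those bands stay at deletion levels, a noncatalytic role is well supported, with PtkA scaffolding a plausible mechanism. If they fall toward wild-type levels, the rescue should not be claimed as evidence of scaffolding.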